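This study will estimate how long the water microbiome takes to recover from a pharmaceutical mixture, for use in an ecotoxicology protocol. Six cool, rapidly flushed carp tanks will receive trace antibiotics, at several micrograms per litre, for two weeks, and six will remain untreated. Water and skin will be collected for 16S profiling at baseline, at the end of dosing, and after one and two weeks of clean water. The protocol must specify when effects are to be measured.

Water status will be assessed afresh on every date. The treatment's share of variation falls from about 40% to roughly a third of that within a week of washout, so dosing records cannot establish continuing disturbance. Nor can skin, which stays detectably different for at least two weeks while water possibly loses its signal sooner. Comparisons between the two will use equal sample numbers.

At equal read depth, we will compare treated-to-control Bray–Curtis distances with those among same-day controls. PERMANOVA will permute whole tanks, and R² will be read against its chance average of 1/11 for twelve tanks.

Overall similarity does not prove recovery, as taxa such as Sphaerotilus can remain below baseline two weeks into washout. We will therefore track affected taxa against controls. Our initial scheme will record "recovering" where excess divergence or depletion persists, and "no detectable disturbance" where neither does.

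The protocol will place its main measurement at the end of dosing, and report loss of community divergence and return of depleted taxa as separate endpoints.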